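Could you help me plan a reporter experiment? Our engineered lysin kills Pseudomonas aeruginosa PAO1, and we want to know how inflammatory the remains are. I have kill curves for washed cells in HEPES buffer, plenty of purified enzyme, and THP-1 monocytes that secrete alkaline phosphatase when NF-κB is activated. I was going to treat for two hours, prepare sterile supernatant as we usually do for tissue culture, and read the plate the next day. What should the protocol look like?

If your usual preparation involves a 0.22 µm filter, change that step. Test unfiltered material and establish its sterility by plating. Filtration can reduce a clear response to baseline, possibly because cationic lysins gather lipopolysaccharide, peptidoglycan and DNA into aggregates too large to pass. A low-binding membrane would retain those too.

1. Extend your kill curves until you have a dose and time that leave no colonies. Use those conditions on washed cells in endotoxin-free buffer.
2. Save some whole lysate, since spinning may also remove aggregates. Centrifuge the rest and record the settings. Five minutes at 6,000 × g is a reasonable, unvalidated start.
3. Keep most of the supernatant unfiltered. Pass a matched portion through a 0.22 µm filter for comparison only.
4. Plate 100 µL of each fraction, neutralizing residual lysin. Require no colonies after at least a night at 37°C, which gives a detection limit of about 10 CFU/mL. If anything grows, treat harder or use fewer bacteria.
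5. Resuspend each fraction and add 20 µL to about 50,000 monocytes in 180 µL. Run several dilutions in triplicate for 20 hours, with antibiotics active against PAO1.
6. Include buffer, lysin alone, untreated culture filtrate and known agonists. An active culture filtrate does not show that lysate tolerates filtration. Sonicated cells with and without lysin can reveal masking if they also plate clean. Check monocyte viability, because toxicity lowers the signal.
7. Divide each signal by the vehicle signal to get fold activation. With readings in the linear range and an unfiltered response clearly above baseline, the share lost is (unfiltered fold − filtered fold) / (unfiltered fold − 1). Compare whole lysate with supernatant likewise.

Wherever activity is lost, draw conclusions from the less processed sample. If survivors force you to filter, report a possible underestimate. The evidence for this loss is narrow and aggregate trapping is unproven, so let your own pairs show how your enzyme behaves.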